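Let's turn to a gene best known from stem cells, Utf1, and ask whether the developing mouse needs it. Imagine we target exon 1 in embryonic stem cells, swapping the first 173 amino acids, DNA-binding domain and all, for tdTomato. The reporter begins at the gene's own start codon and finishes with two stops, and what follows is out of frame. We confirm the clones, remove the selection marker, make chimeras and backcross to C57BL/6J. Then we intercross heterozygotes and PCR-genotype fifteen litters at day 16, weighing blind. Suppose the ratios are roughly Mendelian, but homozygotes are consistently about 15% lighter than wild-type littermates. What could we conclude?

Picture a cell in one of your homozygotes. Whenever it switches on Utf1, it makes tdTomato and stops. Could it still make useful UTF1? It would have to restart translation downstream in the right frame, and even then the product would lack the DNA-binding domain, so this should be a functional null. The tdTomato itself is generally well tolerated and is an unlikely cause of a 15% deficit, and the selection marker is gone. Linked DNA from the stem cell strain could affect weight, but backcrossing shrinks that region, making it a less likely explanation than the gene you removed.

The animal also shares its mother and litter with its controls, so their environment is well matched. By day 16, most of its cells have long stopped expressing Utf1, but weight records accumulated growth, so an earlier setback can still show.

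You can reasonably conclude that Utf1 is not essential for survival to day 16 on this background, but is needed for normal growth. Fifteen litters could miss a modest loss of homozygotes. The weights don't tell you whether the deficit reflects developmental delay, a placental problem or a requirement in the animal's own tissues, or whether it persists into adulthood.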